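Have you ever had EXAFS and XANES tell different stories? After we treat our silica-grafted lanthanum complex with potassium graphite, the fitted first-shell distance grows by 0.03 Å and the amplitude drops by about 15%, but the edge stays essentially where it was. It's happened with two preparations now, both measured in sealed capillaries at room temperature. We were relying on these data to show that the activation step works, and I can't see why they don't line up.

Your results may well agree. Reduced lanthanum usually takes its extra electron into a 5d orbital, so the edge should move only about 1 eV or less, and a 0.03 Å expansion resembles that in molecular La(II) cyclopentadienyls. However, these data alone don't prove reduction.

The main alternative is La(III) with altered coordination, because potassium binding to surface oxygens, ligand loss or ligand reduction can also change distances without moving the edge. The amplitude drop could reflect fewer neighbors or a wider spread of distances, and 15% is near the usual coordination number uncertainty. Decay in the capillary is also possible, since many La(II) species are unstable at room temperature.

First refit both states together with a shared amplitude factor and energy origin, because that energy correlates strongly with distance. Use several k weights and free the coordination number and disorder in turn. At L3, the L2 edge limits you to about 10 Å⁻¹ and a double excitation can bias fits. The K edge gives better distances, though its broadening obscures small shifts.

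The quickest independent test is EPR on fresh material, kept cold and measured at 77 K or below. Eight-line lanthanum-139 hyperfine structure with large coupling would be strong evidence for La(II). Run bare silica treated with potassium graphite alongside it, since both graphite and support can give signals, and count spins to estimate the reduced fraction.

If EPR is inconclusive, compare reactivity toward your substrate against that same blank. At the next beamtime, measure cold and compare first and last scans to catch decay.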